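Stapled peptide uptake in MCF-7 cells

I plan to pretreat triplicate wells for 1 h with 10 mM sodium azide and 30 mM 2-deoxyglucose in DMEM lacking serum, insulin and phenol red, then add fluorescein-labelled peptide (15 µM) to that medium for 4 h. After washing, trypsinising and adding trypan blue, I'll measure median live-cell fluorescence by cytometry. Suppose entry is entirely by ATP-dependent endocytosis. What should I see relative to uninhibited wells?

Azide blocks cytochrome c oxidase, stopping mitochondrial ATP production. Deoxyglucose competes with glucose for uptake and phosphorylation, consumes ATP as it is phosphorylated, and accumulates as a product that inhibits glycolysis. Cells turn over their ATP pool in minutes, so an hour is ample pretreatment, and keeping both inhibitors present prevents recovery during the 4 h with peptide.

Could enough ATP survive to keep uptake going? Your DMEM presumably still contains glucose, at either 5.5 or 25 mM, so some glycolysis will continue, especially in the high-glucose formulation. For uptake to look unaffected, though, that glycolysis would have to replace most of the lost respiration. MCF-7 cells rely substantially on respiration, and 30 mM deoxyglucose, at or above the glucose concentration, hampers the increase in glycolysis they would need to compensate. ATP should therefore fall considerably, and with it the actin remodelling, GTP supply and vesicle recycling that sustain endocytosis. Remaining ATP will influence how low the signal goes, but it is unlikely to hide the drop. Glucose-free DMEM would make the block more complete.

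The readout should follow that change in uptake. Washing and trypsin remove much of the surface-bound peptide, trypan blue quenches accessible fluorescein, and live gating excludes cells that have become leaky. Some signal will remain from autofluorescence and residual endocytosis, so a value above that of unlabelled cells would not by itself indicate energy-independent entry.

**You should see a clear fall in median live-cell fluorescence relative to uninhibited wells**, with the population shifting towards the no-peptide background. As a rough estimate, expect half or less of the control signal after background subtraction, with the larger reductions in low-glucose medium.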